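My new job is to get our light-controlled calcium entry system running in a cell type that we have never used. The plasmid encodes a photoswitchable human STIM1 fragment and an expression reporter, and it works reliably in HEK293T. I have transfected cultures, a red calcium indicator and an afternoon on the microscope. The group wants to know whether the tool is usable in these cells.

Above all, I must measure cells across the whole expression range, including the barely positive ones and those that do nothing. My instinct is to pick bright cells, but an actuator that depends on native Orai can give smaller responses at higher expression. I could reject a working tool that way, and its reliability in HEK293T would give me no warning.

I will record F0 before any blue light, calculate (F − F0)/F0 at about 100 seconds, and plot it against reporter brightness. After inspecting the shape, I will test the correlation two-sided. I will also plot resting signal against brightness, since a raised baseline shrinks the normalized response.

If the slope is negative, I will compare the actuator alone with actuator plus human Orai1 on one transcript. Success means that bright cells respond again, and a flat plot is fine. Using less DNA is my other option.

This decline is known from just one β-cell line, so my own plot must decide whether it applies here.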